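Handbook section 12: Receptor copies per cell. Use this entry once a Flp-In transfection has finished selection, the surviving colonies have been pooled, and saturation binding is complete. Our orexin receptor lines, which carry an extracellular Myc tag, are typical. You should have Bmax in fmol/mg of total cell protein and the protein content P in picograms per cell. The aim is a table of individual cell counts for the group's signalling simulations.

1. Stain the pool alongside parental cells before choosing a distribution, matching the compartment your radioligand reaches. Resistant cells sharing one integration site can still range from undetectable to very bright, depending on the receptor.
2. Rescale background-subtracted intensities, negatives included, to average 0.602 × Bmax × P, then sample them. Binding fixes only the mean.
3. If staining must wait, keep that mean and simulate 0%, 25% and 50% negatives, with expresser coefficients of variation spanning 35–150%. Assuming uniformity can overcount responders and understate their receptors. Withhold any conclusion that changes between these trial settings until you have measured.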